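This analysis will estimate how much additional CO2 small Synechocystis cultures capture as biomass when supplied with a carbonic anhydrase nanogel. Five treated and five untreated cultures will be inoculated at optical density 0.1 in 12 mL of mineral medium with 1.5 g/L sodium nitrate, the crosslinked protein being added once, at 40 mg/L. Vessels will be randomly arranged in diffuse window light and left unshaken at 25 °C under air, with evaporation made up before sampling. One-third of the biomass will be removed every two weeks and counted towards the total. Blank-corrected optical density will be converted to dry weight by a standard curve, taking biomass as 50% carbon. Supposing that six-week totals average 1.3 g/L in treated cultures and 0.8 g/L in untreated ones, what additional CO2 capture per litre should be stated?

I start with a biomass difference of 0.5 g/L, which contains 0.25 g/L of carbon. Before crediting that to captured CO2, I want to know whether the added protein could simply have fed the cells.

At 40 mg/L, protein supplies roughly 20 mg/L of carbon and 6 mg/L of nitrogen. Even complete assimilation would account for only 8% of the extra carbon, and a crosslinked protein is unlikely to be fully available. Its nitrogen could support about 60 mg/L of biomass, far short of 500. The nitrate already provides about 250 mg/L of nitrogen, enough for roughly 2.5 g/L of biomass at 10% nitrogen, so neither group should run out. Feeding cannot explain the difference.

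I also wonder whether unshaken cultures can obtain that much carbon from air. In 12 mL, the treated total is about 16 mg of biomass, requiring roughly 0.7 mg of CO2 daily. That is the content of about a litre of air, a plausible daily supply for a shallow, vented culture, particularly as photosynthesis makes the medium alkaline. Supply could well be limiting, which is where faster CO2 hydration might help.

Finally, the nanogel could scatter light and inflate optical density. However, it is added only once, amounts to less than a tenth of the mass difference, and is partly removed at each harvest. With blank correction, it is unlikely to imitate 0.5 g/L of cells. The equal inocula cancel, and the harvested biomass is already counted.

I would state about 0.9 g of additional CO2 captured as biomass per litre over six weeks, from 0.5 × 0.50 × 44/12 = 0.92 g/L. That is about 11 mg per culture, or roughly 60% more than in untreated cultures under these conditions.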